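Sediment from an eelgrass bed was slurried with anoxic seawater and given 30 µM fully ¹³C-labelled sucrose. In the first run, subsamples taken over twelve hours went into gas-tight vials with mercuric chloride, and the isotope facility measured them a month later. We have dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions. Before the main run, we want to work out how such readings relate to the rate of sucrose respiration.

Each reading combines respiration in the bottle with any during storage, since cells may survive even heavy mercury doses. Only the first is bounded by the sucrose lost before sampling.

Therefore, freeze an unpoisoned aliquot immediately at every time point, including zero, and measure its labelled sucrose, S. Each molecule supplies twelve labelled carbons, so conservation requires:

[DIC] × (sample ¹³C atom fraction − natural fraction) ≤ 12 × (S₀ − Sₜ).

Exclude and report vials exceeding this bound beyond combined measurement error before fitting rates. Small failures can pass, because consumed carbon also enters biomass and fermentation products.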